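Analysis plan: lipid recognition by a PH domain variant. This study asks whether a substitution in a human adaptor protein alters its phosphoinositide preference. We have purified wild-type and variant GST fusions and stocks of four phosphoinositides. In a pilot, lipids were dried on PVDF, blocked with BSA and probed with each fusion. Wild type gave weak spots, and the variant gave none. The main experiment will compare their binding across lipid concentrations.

The pilot will not be scored as loss of binding. Its membranes were blocked before probing, which can push a real signal below detection, so the main experiment will combine blocking and binding.

Each lipid will be spotted at 10, 1, 0.1 and 0.01 mg/mL in 1 µL drops and dried for 45 minutes. Unblocked membranes will go directly into freshly made 3% BSA in PBS with 0.1% Tween 20, already containing 2 µg/mL of either fusion. After 1.5 hours of rocking at room temperature, they will receive primary and HRP-conjugated secondary antibodies for an hour each. Four 10-minute washes will follow every incubation.

We will record the lowest lipid concentration detected in a shared, unsaturated exposure. Controls will be solvent, phosphatidylcholine, GST alone and a known binding pair. Because the advantage of this order has limited support, pre-blocked replicates with matched protein incubation times will show whether it matters here. Any difference between variant and wild type will require confirmation by liposome sedimentation.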